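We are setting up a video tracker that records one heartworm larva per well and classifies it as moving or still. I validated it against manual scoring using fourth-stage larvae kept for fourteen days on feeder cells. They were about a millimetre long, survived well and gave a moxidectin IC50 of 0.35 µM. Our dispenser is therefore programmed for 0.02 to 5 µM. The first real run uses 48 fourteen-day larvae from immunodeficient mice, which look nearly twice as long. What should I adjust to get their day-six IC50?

Your two sets of larvae are the same age, yet one is about half the length of the other. That tells me the validation larvae were stunted. Feeder cells sustain movement without normal development, and the resulting frailty probably increases drug sensitivity. Expect the mouse-reared IC50 to lie in the tens of micromolar. With a ceiling of 5 µM, even a perfect tracker could return a flat line, so the dispenser program matters most.

1. Raise the ceiling to roughly 300–1,000 times your cultured IC50, as solubility allows. Assign six larvae each to vehicle, 0.35, 3, 10, 30, 60, 100 and 200 µM.

2. Dispense a trial plate of complete medium without larvae, incubate it and inspect for precipitate. Moxidectin is poorly soluble, and particles may also confuse the camera. If 200 µM comes out of solution, move those larvae to the highest doses that stay clear. Describe all concentrations as nominal.

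3. Put as much solvent in the vehicle wells as the top dose contains, so that solvent injury cannot pass for drug action.

4. Include cultured larvae of the same isolate and age in the same medium, keeping your original low doses for them too. Take lengths from the images and examine moulting under the microscope. Check by eye that the tracker classifies the longer worms correctly.

5. On day six, calculate the percentage still at each concentration C and fit bottom + (top − bottom) × C/(IC50 + C).

6. Confirm that you have observations on both sides of 50%. If none gets that high, write that the IC50 is greater than the highest usable concentration. If the response is still climbing at the top, present the estimate as approximate.

The expected shift is based on few data, so trust only its direction and rough scale, and let your paired curves supply the number. A large IC50 would not establish resistance, since moxidectin can work in animals despite paralysing these larvae poorly in a well.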